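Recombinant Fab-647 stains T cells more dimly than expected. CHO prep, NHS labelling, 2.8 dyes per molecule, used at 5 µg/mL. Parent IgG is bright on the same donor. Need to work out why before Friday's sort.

My best bet is loss of avidity. The IgG holds on with two arms, whereas a Fab can come off during washes, even when 5 µg/mL (about 100 nM) gives good initial binding. If you detect the IgG with a secondary, amplification widens the gap further. Try more Fab, keep everything cold, wash once and read immediately.

Next is damage from labelling. A ratio of 2.8 is not excessive, but NHS dye on a lysine in or near a CDR can impair binding. The fix is to relabel at about one dye per Fab, or label site-specifically. Less likely is a partly inactive prep or an overestimated concentration, so check the dye correction on your A280 and, if needed, run SEC.

You can separate these in one afternoon. Titrate Fab-647 in threefold steps from about 0.5 to 50 µg/mL for 30 minutes on ice. Read the 5 µg/mL sample unwashed, straight after one wash, and 30 and 60 minutes later. Alongside, compare equal concentrations of labelled and unlabelled Fab using an anti-Fab or anti-light chain secondary in another channel, with a secondary-only control.

Signal that fades after washing means fast dissociation, while stable signal that improves with dose means you just need more. If unlabelled Fab stains much better with the secondary, labelling is responsible. If both are poor, test whether excess unlabelled Fab blocks the parent IgG. Failure to block points to very weak affinity or a bad prep. In that case, check the unlabelled stock by non-reduced intact LC-MS, since some heavy chain fragments (Fd) are secreted from CHO as nonbinding homodimers that pass for Fab on SEC and gels.

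For Friday, use the concentration that best separates positives from negatives, and check that it lasts as long as the sort. A higher dose won't fix a fast off-rate, so stain in small batches and chill the sample chamber. The safest fallback is the parent IgG, or Fab plus secondary, provided crosslinking is acceptable. If you chose a Fab to avoid activation, particularly through CD3, use negative selection or gate on other markers instead.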